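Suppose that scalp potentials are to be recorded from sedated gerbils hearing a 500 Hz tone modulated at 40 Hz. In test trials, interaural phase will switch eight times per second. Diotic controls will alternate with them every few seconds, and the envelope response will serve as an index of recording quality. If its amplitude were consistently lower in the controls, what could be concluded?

Model answer: Changing depth of sedation is the first worry, but such rapid alternation exposes both conditions to essentially the same state.

More important is that the index is recognised solely by its place on an axis, while a second process generates a whole ladder of signals along that axis. If one rung coincides with the index, the two are read as a single quantity. In transcription assays, an RNA that overruns its stop can match the length of one from an earlier start site, giving that site credit for work it never did.

Here the ladder consists of the switching response's harmonics, and the fifth falls at 40 Hz in test trials only. If it reinforces the envelope response, the controls will look badly recorded and might be needlessly discarded.

The result would therefore not demonstrate a difference in quality. In human EEG, regular switching tends to enlarge the measured 40 Hz response, possibly through such harmonics, although isolated phase changes can suppress it. Whether gerbils behave similarly needs checking, since their response strengths and phases may differ.

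Inspect 32 and 48 Hz for test-only peaks comparable to the gap between conditions. If they appear, assess quality from nonharmonic noise and artifact rejection rates. Then try 80 Hz modulation, where the harmonics have faded in humans, and adopt it as the index if 72 and 88 Hz show no appreciable switching peaks.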